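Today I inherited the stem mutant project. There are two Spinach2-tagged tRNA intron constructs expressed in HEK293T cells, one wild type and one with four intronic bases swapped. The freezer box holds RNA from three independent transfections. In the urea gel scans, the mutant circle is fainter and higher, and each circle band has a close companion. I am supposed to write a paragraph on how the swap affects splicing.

My usual move would be to size the bands against a ladder and attribute any extra length to a displaced cut. That assumes mobility reports length alone, but a circle may keep structure in urea. Four substitutions could slow it with the junction untouched, and paired bands can share a junction. The endonuclease is also thought to measure mainly from the tRNA body, so yield could fall while the cuts stay put.

I need to settle position first, since that decides the paragraph. I will write out both expected circles with unchanged cuts, remembering that the swapped bases end up inside the mutant circle and could refold it. Then I will reverse transcribe both samples and amplify with divergent primers. Products spaced one circle length apart would support circularity, because the enzyme can copy around repeatedly.

Next I will sequence the junctions and align each to its own precursor, looking for gained exon bases or missing intron bases. I will excise the companion bands and sequence them separately, since a bulk read could hide a minor product.

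The faintness is a separate question. For each lane I will calculate circle / (circle + precursor) and compare across the transfections. Both bands also need comparing with a loading control, because an unstable precursor would inflate that fraction.

The mutant might simply glow less. I will run both precursors transcribed in vitro, stain with aptamer dye and then a total RNA stain, and divide the first signal by the second. A lower mutant ratio would suggest misfolding and confound my efficiency estimate.

Until I have reads, my draft says that migration is slower for an undetermined reason. If the junctions agree, I will report no detected splice-site change, with conformation or modification as the leading, untested explanations. Some mutations really do move cuts, so I cannot skip the sequencing.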